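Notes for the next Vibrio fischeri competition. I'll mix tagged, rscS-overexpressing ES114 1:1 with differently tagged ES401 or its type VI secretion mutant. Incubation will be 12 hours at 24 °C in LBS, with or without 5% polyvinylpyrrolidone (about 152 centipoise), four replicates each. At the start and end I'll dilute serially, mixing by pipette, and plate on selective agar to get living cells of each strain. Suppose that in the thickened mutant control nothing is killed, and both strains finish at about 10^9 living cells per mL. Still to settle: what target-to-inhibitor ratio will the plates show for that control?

I'm starting from equal numbers of living cells, so the plates will show 1:1 only if a cell of each strain has the same chance of making its own colony. That depends on what state the cells are in when I dilute them.

My target overexpresses rscS, which switches on production of the Syp polysaccharide. At 24 °C in LBS, that makes ES114 strongly cohesive, giving pellicles and tough aggregates. Twelve hours in viscous medium gives daughter cells plenty of opportunity to stay together. Dilution removes the polyvinylpyrrolidone, and pipetting should break up loose associations, but it won't reliably separate cells embedded in their own matrix. Each surviving clump then gives one colony, and material stuck to the tube or tip gives none.

How much clumping would matter? An average of just two target cells per colony halves the ratio, and an aggregate only ten micrometres across can hold on the order of a hundred cells. I therefore expect a substantial effect. Could it cancel because ES401 clumps too? Some ES401 will be trapped, but it lacks the forced matrix production and should disperse much more readily. The starting counts won't correct the bias either, since aggregation develops during incubation, and the unthickened cultures may also clump.

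So I expect the plates to show a target-to-inhibitor ratio well below 1, despite the true ratio being about 1. My rough guess is 0.1, possibly nearer 0.01 with heavy aggregation, although the exact value needs measuring. That would look like killing in a control where none occurred. I'll disperse the whole culture more forcefully, checking by microscopy that I get single cells and confirming that the treatment preserves viability. I'll also compare against ES114 carrying the empty vector and use strain-specific qPCR on the whole mutant-control culture. Wild-type killing should be judged against that mutant control, remembering that clump counts can also hide deaths within aggregates.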